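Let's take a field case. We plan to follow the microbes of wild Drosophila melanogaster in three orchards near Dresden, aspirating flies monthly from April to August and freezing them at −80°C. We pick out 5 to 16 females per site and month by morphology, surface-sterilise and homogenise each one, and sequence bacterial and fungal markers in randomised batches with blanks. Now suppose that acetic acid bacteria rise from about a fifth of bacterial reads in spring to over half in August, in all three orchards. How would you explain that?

Let's ask what our methods rely on. Morphological identification works best on males, whose genitalia separate D. melanogaster from D. simulans. Females are much harder, and simulans can become commoner late in the season, so some could slip in. Could they produce our rise? If melanogaster stayed at 20%, even an August sample that was half simulans would need those flies to carry over 80% acetic acid bacteria. That demands both heavy contamination and a huge difference between close relatives eating the same fruit. It is unlikely, and a species-diagnostic PCR on our extracts would settle it.

Marker sequencing also assumes that the reads come from the community we care about, whereas whole flies can contain abundant intracellular Wolbachia. Falling Wolbachia reads would inflate everything else, but would have to free up two and a half times the share for other bacteria to explain our rise alone. We can see that directly in the data, so we calculate proportions with Wolbachia excluded. A matching decline in three orchards is less likely than a shared change in food.

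Our best explanation is therefore a real seasonal shift driven by diet and temperature. Flies continually pick up microbes from what they eat. By August, ripe and fallen fruit is plentiful, yeasts are turning its sugar into ethanol, and acetic acid bacteria thrive on both in the warmth. We would expect fermentative yeasts to be prominent in the fungal data too. Sampling the fruit would test that link, and quantitative PCR would show whether absolute numbers rose as well.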